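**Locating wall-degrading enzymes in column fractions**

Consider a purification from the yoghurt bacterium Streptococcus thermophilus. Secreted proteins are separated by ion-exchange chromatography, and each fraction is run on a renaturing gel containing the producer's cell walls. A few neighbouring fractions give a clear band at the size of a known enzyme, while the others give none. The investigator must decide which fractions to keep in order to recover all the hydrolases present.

An assay that reads clearing detects the loss of wall material. An enzyme that cuts sparingly may leave a densely cross-linked network in place, and its fraction is then wrongly discarded.

Fractions should therefore also be screened against a weakened substrate. Obtain a mutant of the producer with a higher ratio of muropeptide monomers to oligomers. In Enterococcus faecalis, deleting the three class A penicillin-binding proteins serves this purpose. Simply changing strains is unreliable, because foreign walls may resist the enzyme.

Collect the mutant in exponential phase, wash it and autoclave it. Extract half with trichloroacetic acid and rewash, then embed each half in its own gel at about 0.2% weight/volume. Both are necessary because wall polymers are required by some hydrolases and obstruct others. Run every fraction on these gels and on equivalent parental preparations, allow 72 hours for renaturation, and stain with methylene blue. Keep fractions that clear any substrate.

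Evidence for this strategy is confined to one enterococcal enzyme, so the parental comparison is essential. Enzymes that refold badly or lose a partner can remain undetected.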